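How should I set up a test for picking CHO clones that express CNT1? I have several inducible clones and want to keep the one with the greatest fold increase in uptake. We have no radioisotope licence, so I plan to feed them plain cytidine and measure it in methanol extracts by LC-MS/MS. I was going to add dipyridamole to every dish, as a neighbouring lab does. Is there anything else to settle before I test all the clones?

First take one clone and measure its induced/uninduced ratio three ways: without inhibitor, with 50 nM nitrobenzylthioinosine (NBMPR), and with 5 µM dipyridamole. Include cytidine-free dishes for each treatment.

Dipyridamole blocks both ENT1 and ENT2, but that does not guarantee a lower background. Your instrument cannot distinguish supplied cytidine from the cells' own. With uridine, dipyridamole can lift the control enough to lose about half the ratio, even as the induced signal grows. Trapping of endogenous nucleoside is a plausible but untested reason. NBMPR blocks ENT1 and tends to leave uridine controls low.

That experience comes from HEK293 cells, so it may not transfer to hamster cells or cytidine. Your blanks are the check: if an inhibitor raises them, suspect retention. Don't subtract them before taking ratios, because dividing by a small remainder could scramble your clone ranking.

Use whichever treatment gives the widest reproducible ratio for all clones. If you later switch substrate, compare again, since dipyridamole can come out best with gemcitabine, which cells do not make.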